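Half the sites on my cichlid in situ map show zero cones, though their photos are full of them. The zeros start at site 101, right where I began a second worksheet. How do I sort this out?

The counts from your second worksheet almost certainly aren't reaching the map, and the missing values are being drawn as zeros. You probably won't need to recount anything.

Save a copy of the workbook, then follow site 101 from the worksheet to the table that the mapping software actually uses. Where its count disappears tells you which fix you need.

1. If the imported counts stop at site 100, only the first sheet was read. This is the likeliest cause, because most import functions default to the first sheet and a CSV export saves only the active one. Paste both sets as values into one sheet under a single header row, then import again.

2. If the later rows are imported but don't join to their coordinates, the site IDs don't match. Check whether numbering restarted at 1, or whether the IDs gained spaces or became text. Correct them against the photo filenames.

3. If the IDs match but the counts are blank or zero, compare the two layouts. A renamed header, shifted column or numbers stored as text can all cause this, so make the second sheet match the first.

4. If the counts are right but the densities are zero, a formula probably points to an empty cell, such as a conversion factor left on the first sheet. Repair the reference and fill it down.

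If the second sheet itself has no counts, look for an autosaved version or your counting software's marker files. Failing that, recount from the photos, including five or so earlier sites to check that your criteria haven't drifted.

Once you've replotted, confirm that the number of sites and total cone count equal those of the two sheets combined, and check sites 100, 101 and the last one against their photos. Keep missing or uncountable sites as NA, and remove any step that converts them to zero, since false zeros also drag down neighbouring values during smoothing.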